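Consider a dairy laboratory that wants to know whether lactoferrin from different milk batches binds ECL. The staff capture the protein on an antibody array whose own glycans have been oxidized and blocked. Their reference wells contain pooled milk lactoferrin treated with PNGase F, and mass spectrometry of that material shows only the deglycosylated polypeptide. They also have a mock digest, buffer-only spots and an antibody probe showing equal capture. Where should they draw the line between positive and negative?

They can draw it in the usual place, at the mean of the replicate reference wells plus three standard deviations. They then compare batches at inputs where signal is still climbing.

Now, you may remember that a reference without galactose can be a poor blank. That happens when it carries other glycans that the lectin may recognize. A protein made in yeast, with only high-mannose N-glycans detected, can bind ECL, GSL-1 and EEL despite their reputation as galactose lectins. For ECL and GSL-1, it can give more signal than the galactosylated version. Put your threshold above that, and true positives disappear. The mechanism is unproven and laboratories disagree about the effect, so always check your own reference against buffer.

But look at what is in these wells. It is the test protein with its glycans removed, and both the removal and the capture have been verified. No mannose-rich glycan remains to raise the baseline. The laboratory has a suitable control and can go ahead and score its batches.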